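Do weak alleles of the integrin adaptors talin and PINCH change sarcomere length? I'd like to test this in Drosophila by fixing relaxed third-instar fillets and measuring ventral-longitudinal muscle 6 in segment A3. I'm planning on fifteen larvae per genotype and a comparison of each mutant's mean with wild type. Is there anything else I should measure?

Measure fibre length. Sarcomere length goes up with larval size, very likely inside the third instar as well, so an undersized mutant could seem to have a sarcomere phenotype. Experience differs across labs, so test this in around 20 wild-type larvae of assorted sizes, all pinned identically. Take the slope of sarcomere length on fibre length and multiply it by each mutant's mean fibre-length difference from wild type. If the answer is plainly too small to matter, keep your analysis. If not, compare within one fibre-length window, for example 400–500 µm.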